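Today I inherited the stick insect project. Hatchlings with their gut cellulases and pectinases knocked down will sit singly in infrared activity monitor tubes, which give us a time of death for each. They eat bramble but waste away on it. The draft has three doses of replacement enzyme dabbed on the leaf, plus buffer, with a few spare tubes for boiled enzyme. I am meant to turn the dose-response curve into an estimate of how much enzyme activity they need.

Every step up in dose also gives more accessible protein to nymphs that can barely reach the protein in bramble. That alone could prolong life, so my curve could mix nutrition with catalysis. At each dose I need full groups on boiled enzyme and on an equal mass of albumin. Active versus boiled will estimate catalysis, and albumin versus buffer will estimate the protein benefit. I will assume both controls land midway, which halves the gaps and roughly quadruples the nymphs per group. That is only a guess for stick insects, so I will pilot it.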